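A label adds size and often charge to a molecule, and can obstruct its work even when plenty of intact material is present.

For example, a peptide with a FLAG tag may be cyclised well by one enzyme and not at all by another, possibly because the tag is so highly charged. Exchanging FLAG for the more neutral HA lets the second enzyme act.

Likewise, a reporter used to track bacterial proteins into host cells can prevent their delivery, perhaps by disturbing folding, and related proteins may need it at opposite ends. In neither case does one success certify the label.

Exercise.

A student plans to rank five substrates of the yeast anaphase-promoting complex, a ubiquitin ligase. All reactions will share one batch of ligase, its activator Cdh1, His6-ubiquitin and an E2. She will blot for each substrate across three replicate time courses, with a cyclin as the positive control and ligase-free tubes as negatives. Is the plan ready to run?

Solution. A single labelled reagent is being certified by a single partner, although obstruction depends on which surfaces meet. The ubiquitin matches the tagged peptide, and the cyclin matches the enzyme that happens to accept it. Any of the five could be less accommodating and would then rank too low. Replication would repeat the error, and the negative controls would stay clean.

The plan needs one change. With a related ligase, SCF, His6-ubiquitin can leave one substrate poorly modified while another is unaffected. Whether this happens with her ligase is uncertain, but her controls could not reveal it. She should substitute untagged ubiquitin, which her substrate blots already allow, and rank by initial ligase-dependent conversion. If she needs the tag, she must first compare both forms at equal concentrations on every candidate, with the E2 unchanged. Should only some candidates improve without it, she must use the untagged ranking.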